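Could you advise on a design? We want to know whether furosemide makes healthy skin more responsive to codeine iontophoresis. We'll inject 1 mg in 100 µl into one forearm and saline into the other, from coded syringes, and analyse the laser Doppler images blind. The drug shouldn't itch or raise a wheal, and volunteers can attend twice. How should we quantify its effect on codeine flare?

Observer bias is the usual concern, but your blinding deals with it.

I'd look instead at using symptoms to vouch for a treatment when your instrument measures something simpler. Whenever detection depends on a further event, real activity slips past. Virologists miss cells infected with foamy virus when their marker also requires a viral activator to be working.

For you, the further events are perception and plasma leakage. Dilation lacking both would inflate the drug arm and pass for heightened responsiveness.

An injection can flare without itch or wheal: anticipate about 3 cm² from saline and 3–4 cm² more from your dose. Experience varies across labs, so verify that by devoting one visit to the injections alone. Keep scan times identical between visits, and threshold each site at its pre-injection mean plus two standard deviations. Consider sensitisation only if the drug's excess with codeine clearly exceeds its excess without.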